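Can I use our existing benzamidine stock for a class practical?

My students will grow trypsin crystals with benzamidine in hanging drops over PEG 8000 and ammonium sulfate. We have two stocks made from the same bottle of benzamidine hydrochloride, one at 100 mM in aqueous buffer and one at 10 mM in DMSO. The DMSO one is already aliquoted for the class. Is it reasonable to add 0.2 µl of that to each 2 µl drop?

Best answer: Yes, hand out those aliquots. You would think about another solvent if the ligand were a greasy molecule that barely dissolved in water. Such compounds can crash out once the drop dilutes the DMSO, leaving heavy precipitate and no crystals. Your other stock shows that benzamidine hydrochloride stays in aqueous solution at 100 mM, and your drops will start near 0.9 mM, so it needs no help from DMSO or a surfactant. Run the practical as planned, and if you collect diffraction data, have the students find the ligand in an omit map.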